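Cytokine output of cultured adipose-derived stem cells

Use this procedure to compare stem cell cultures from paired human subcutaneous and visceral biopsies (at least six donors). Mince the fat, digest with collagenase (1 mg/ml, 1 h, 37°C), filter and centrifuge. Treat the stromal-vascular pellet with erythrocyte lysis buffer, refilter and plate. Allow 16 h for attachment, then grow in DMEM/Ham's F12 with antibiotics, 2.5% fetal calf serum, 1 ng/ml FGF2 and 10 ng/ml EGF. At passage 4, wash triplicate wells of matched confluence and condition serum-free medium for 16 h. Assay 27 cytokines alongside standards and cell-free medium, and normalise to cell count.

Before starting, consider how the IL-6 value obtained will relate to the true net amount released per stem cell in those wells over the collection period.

By passage 4, a cell in these wells is weeks removed from collagenase and lysis buffer, and the macrophages and endothelial cells that accompanied it have largely disappeared. Its neighbours are overwhelmingly other adherent stromal cells, so the IL-6 can reasonably be assigned to that population.

At washing, the cell experiences brief cooling and shear, then loses serum and its accustomed growth support. It may alter IL-6 transcription within an hour or so. That could matter when extrapolating to intact fat, but whatever it secretes in response belongs to the true output of those wells. A cell accustomed to 2.5% serum should remain attached and viable for 16 hours while dividing little, so the final count fairly represents the producers.

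Once released, an IL-6 molecule could stick to plastic in the protein-poor medium. This matters most at trace concentrations, whereas these cells typically produce roughly hundreds to thousands of picograms per millilitre, alongside other proteins that compete for surfaces. IL-6 is also fairly stable overnight, and any cellular uptake is already included in net release.

The blank-corrected concentration, read within the standard curve, multiplied by medium volume and divided by cell count, should therefore approximate the true net IL-6 released per cell over those 16 hours.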